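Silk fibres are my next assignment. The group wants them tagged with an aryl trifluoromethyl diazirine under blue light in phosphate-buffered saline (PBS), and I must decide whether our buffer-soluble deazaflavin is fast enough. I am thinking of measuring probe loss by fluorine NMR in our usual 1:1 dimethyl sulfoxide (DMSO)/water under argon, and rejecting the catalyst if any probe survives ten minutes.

That cutoff could reject a perfectly usable catalyst. One deazaflavin clears this kind of probe in around five minutes in PBS, while some survives fifteen in half DMSO. I cannot assume ours is equally sensitive, but if so, it would fail in a solvent the silk will never meet. I will dilute the stocks into PBS, leaving 2% DMSO, sparge with argon, and measure after 1, 2, 5 and 10 minutes of light against an internal standard and dark control. If it passes there, it goes on to the fibres.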